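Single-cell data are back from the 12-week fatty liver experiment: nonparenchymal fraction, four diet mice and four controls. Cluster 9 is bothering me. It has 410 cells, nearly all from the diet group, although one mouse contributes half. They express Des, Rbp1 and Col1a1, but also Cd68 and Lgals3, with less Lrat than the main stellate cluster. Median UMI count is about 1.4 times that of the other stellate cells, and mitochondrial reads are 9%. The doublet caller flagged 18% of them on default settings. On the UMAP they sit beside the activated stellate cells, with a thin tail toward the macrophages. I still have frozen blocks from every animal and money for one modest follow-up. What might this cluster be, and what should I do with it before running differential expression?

My best bet is activated stellate cells with attached macrophages or macrophage fragments. The higher counts and tail both fit, and callers can miss fragments. The alternatives are ambient RNA or a real stellate state, since activated stellate cells can express Lgals3 and some Cd68. Fatty, fibrotic livers can also contain enlarged, droplet-rich cells with desmin, Rbp1, high Cd68 and low Lrat, much like yours. They appear to be stellate, though macrophages are hard to exclude.

1. Check individual cells for Ptprc, Tyrobp, C1qa, Csf1r and Adgre1. A broad macrophage program alongside stellate genes suggests doublets or fragments, while Cd68 and Lgals3 alone favor a real state.
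2. Rerun doublet detection per capture with scDblFinder, and correct ambient RNA with SoupX or CellBender. Macrophage transcripts in unrelated cell types point to ambient contamination, so look especially at the dominant mouse.
3. Recluster the stellate cells with and without that mouse. A clean core may separate from the tail.
4. If a population survives across animals, spend the money on RNAscope for Col1a1, Cd68 and C1qa in all eight mice. Otherwise, save it for validating your main result. Before staining, look for the enlarged cells, whose droplets autofluoresce green under 488 nm excitation as well as the usual blue under 405 nm. If present, keep probes out of the green channel and see whether those cells carry your markers. Use confocal stacks, because stellate cells and macrophages intertwine in fatty liver.

For differential expression, use pseudobulk counts per mouse in edgeR or DESeq2. Drop the convincing doublets, keep clean cells with the stellate population even if Lrat is low, and repeat without cluster 9 to see whether the conclusions hold. There are too few control cells to test diet within the cluster itself.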